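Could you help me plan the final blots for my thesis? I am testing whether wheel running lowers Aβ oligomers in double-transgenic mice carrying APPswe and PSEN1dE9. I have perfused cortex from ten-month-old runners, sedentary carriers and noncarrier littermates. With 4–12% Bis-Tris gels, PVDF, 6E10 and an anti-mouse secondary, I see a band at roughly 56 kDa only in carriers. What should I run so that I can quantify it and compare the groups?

Your existing animals provide the controls you need. An extra control line matters when mice express human tau alongside human APP, because tau-only brain can give a 6E10 band of nearly this size, possibly by cross-reaction, although the evidence is slight. Your second transgene is presenilin 1, so there is no human tau and no reason to obtain tau transgenic tissue. Go ahead as follows.

First, extract all the cortices in the same buffer, measure protein and have someone code the tubes. Run a dilution series of one carrier sample to find a load at which signal rises in proportion to protein.

Second, spread runners and sedentary mice evenly across the gels. Give each gel a noncarrier lane, a synthetic Aβ lane and an aliquot of one shared reference lysate. Record a total protein stain before applying 6E10.

Third, incubate a duplicate blot with the secondary alone. Perfusion reduces mouse IgG but may leave some, and its heavy chain sits close by at about 50 kDa. If you see it, clear the lysates with protein G and rerun them.

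Fourth, check for APP fragments with an APP C-terminal antibody. This also helps you avoid counting C99, near 12 kDa, as a small oligomer. Then immunoprecipitate with an Aβ40 or Aβ42 end-specific antibody and see whether your band is recovered, including an antibody-only sample to reveal any heavy chain carried over.

Finally, if the band passes those checks, measure it on unsaturated images. Divide each background-corrected value by its lane's total protein, and express the result relative to the reference lysate on that gel. Average replicates to give one value per mouse, uncode the samples, and report the difference between runners and sedentary carriers with its confidence interval. Measure full-length APP too, so you can tell whether any reduction accompanies lower precursor levels.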